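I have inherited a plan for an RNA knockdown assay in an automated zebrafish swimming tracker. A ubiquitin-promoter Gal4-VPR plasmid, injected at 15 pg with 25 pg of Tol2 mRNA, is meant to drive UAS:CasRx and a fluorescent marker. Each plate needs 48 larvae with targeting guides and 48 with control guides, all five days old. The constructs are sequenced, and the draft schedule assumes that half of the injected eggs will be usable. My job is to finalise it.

Simply doubling 96 would leave me with a nearly empty plate. Whatever the downstream assay, integrated ubiquitous Gal4-VPR at this dose kills almost all embryos by day five. Injecting thousands would probably select larvae with too little driver for knockdown. QF-VPR carries the same activator and is far better tolerated, which points to Gal4's DNA-binding domain, although the mechanism is unknown.

I will therefore move both guide groups to QF-VPR and QUAS:CasRx. The evidence comes mainly from one laboratory, so I need our own dose limits. I will try 1, 3, 7.5 and 15 pg with transposase, using about 100 embryos per condition across three clutches, and score them as normal, deformed or dead through day five. Transposase alone and a frameshifted driver with transposase will show whether losses depend on the protein.

I will also measure the target RNA, since a healthy larva may express too weakly. At a dose that works, each group needs 48 divided by the healthy, marker-positive fraction, plus a margin.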